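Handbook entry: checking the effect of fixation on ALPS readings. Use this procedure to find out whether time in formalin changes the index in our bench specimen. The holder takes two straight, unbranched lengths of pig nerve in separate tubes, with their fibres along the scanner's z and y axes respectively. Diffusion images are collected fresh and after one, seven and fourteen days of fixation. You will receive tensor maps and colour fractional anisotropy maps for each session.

A hasty ALPS result from an intact brain can credit perivascular water with diffusion that really belongs to left–right axons. These can hide within convincingly blue or green voxels, which is why brain regions are better chosen with high λ2/λ3 voxels (middle over smallest eigenvalue, above about 1.8) blacked out. That error needs a second tract passing through the sampled tissue. Each tube here contains a single isolated nerve running one way, so use ordinary colour-guided placement.

1. Check that each nerve follows its intended axis. A tilt towards x would mix fast lengthwise diffusion into Dxx.
2. Confirm from the log that temperature, rinsing and acquisition settings matched across sessions. Each can affect the measurement independently of fixation time.
3. Have someone conceal the session labels. This prevents your expectations from guiding placement.
4. Open the standard colour map and draw a small region in the core of each nerve. Avoid the sheath, cut ends, bubbles and surrounding fluid, which do not represent the fibres.
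5. Keep region size and position consistent between sessions, so that you follow the same tissue throughout.
6. Record Dxx and Dyy in the blue nerve, and Dxx and Dzz in the green one. These stand in for the projection and association measurements.
7. Divide the sum of the two Dxx values by the sum of blue Dyy and green Dzz. Expect roughly 1, since every term is perpendicular to the fibres. If it is far off, inspect alignment and image quality.
8. Plot the index and all four diffusivities against fixation time. The ratio may hold steady even when its components fall together.

Repeat with further specimens and report the trend without any crossing adjustment. Describe it as a change in tissue diffusion, since excised nerve has no active fluid clearance.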